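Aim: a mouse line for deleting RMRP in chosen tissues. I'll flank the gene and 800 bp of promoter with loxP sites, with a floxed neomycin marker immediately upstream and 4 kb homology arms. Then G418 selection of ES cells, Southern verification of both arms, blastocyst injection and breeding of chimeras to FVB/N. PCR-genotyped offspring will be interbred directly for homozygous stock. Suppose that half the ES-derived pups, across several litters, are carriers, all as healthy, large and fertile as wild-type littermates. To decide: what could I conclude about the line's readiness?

I could conclude that the allele passes through the germline and that one copy is tolerated. I could not yet call it a working conditional allele, and the direct intercross may yield no live homozygotes.

The concern is that the insertion could impair RMRP before Cre is ever present. RMRP is a tiny, essential RNA gene transcribed by polymerase III from upstream promoter elements. This design leaves a strongly transcribed neomycin cassette within about a kilobase of it, close enough for interference to be a serious risk. The small loxP sites are less likely to be the cause, though their positions matter too.

Healthy carriers offer little reassurance. RMRP deficiency is recessive, so even a completely silent allele would be expected to give normal heterozygotes at this frequency. The Southern blots establish correct targeting but say nothing about expression. If the allele is badly impaired, intercrossing should give roughly two carriers per wild type, with homozygotes dying as embryos. Milder impairment could affect every tissue and confound later deletions.

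I should remove the marker first, using transient Cre and screening for clones or mice that have lost neo but retain floxed RMRP, or rebuild with an FRT-flanked marker and use Flp. The line will be ready once homozygotes appear at about one quarter, are healthy, have wild-type RMRP RNA levels and lose the RNA after Cre.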